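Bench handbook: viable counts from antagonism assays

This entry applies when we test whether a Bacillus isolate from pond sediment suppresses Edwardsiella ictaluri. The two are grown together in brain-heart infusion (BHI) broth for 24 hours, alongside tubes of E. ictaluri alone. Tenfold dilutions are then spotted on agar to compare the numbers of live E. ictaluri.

1. Add filter-sterilized bovine liver catalase at 100 U/mL to autoclaved BHI agar cooled to 45–50 °C. Without it, E. ictaluri can form uncountable patches, probably because peroxide stops lone cells from growing.
2. Use this agar for every count. Otherwise, Bacillus catalase could rescue neighbouring cells and mask suppression.
3. Supplement any selective agar too, and measure its recovery against nonselective catalase agar, because plain BHI may itself fail.
4. First spot your strain with and without the enzyme, since the benefit has been observed in just one strain.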